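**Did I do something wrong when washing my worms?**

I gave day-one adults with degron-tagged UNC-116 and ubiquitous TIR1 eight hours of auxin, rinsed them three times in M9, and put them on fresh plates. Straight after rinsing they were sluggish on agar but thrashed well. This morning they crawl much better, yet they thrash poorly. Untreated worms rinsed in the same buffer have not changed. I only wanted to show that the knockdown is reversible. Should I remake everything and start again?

Your wash may be fine. Kinesin-1 disappears within a few hours on auxin, but some behaviours take half a day or so to follow, and the protein comes back slowly. Thrashing probably reached its failure point overnight, while enough motor returned to help crawling.

The decisive check is to leave adults on auxin and find when each behaviour first drops. Take points between about 1 and 24 hours, and stagger the plating so everyone is the same age at scoring. Do not borrow L4 timings, because the order can flip with stage, and do not assume thrashing goes first because it looks harder.

Now see where your eight hours falls. If thrashing starts declining later than that, good thrashing after the rinse is just what you would predict.

Next, quantify UNC-116 after each pulse length you might use. Even a few hours of treatment can leave recovery incomplete, and a full day may leave little detectable return. For a reversibility claim, go with the shortest exposure that causes your chosen defect.

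Use those measurements to work out the total time spent short of protein, counting the night on fresh plates. Once that exceeds the thrashing delay, a decline off auxin is unsurprising.

Then rerun the washout with both assays immediately, a day later and two days later, always alongside same-age controls. Sort each outcome into unaffected, recovering, persistently impaired or delayed in onset. So far your crawling looks like the second category and your thrashing like the fourth.

Also compare the tagged strain with and without TIR1 on auxin-free plates. Ubiquitous TIR1 can cause some degradation unaided, and reduced thrashing there would hint that it tolerates prolonged partial loss badly.

Avoid writing "irreversible", since thrashing might return with more protein. A neuron-only TIR1 line can tell you whether neuronal loss is enough to cause it. These rough timings rest on limited evidence, so trust your own curves for your dose and TIR1 version.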